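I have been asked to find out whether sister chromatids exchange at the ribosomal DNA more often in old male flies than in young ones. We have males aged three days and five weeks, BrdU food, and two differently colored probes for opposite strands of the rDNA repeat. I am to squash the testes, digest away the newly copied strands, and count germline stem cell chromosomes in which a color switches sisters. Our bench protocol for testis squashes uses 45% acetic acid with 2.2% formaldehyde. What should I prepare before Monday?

This is chromosome orientation FISH, so I need DNA to become single-stranded only where the BrdU strand is removed. That rules out our bench fixative. Even 4–5 minutes in 45% acetic acid can give signal without BrdU, probably because acid-induced breaks let exonuclease III into either strand. Color on the wrong sister could then mimic an exchange or hide one.

I will make **13% acetic acid/4% formaldehyde** instead, using 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water. My solutions need 1 mM EDTA, except for the exonuclease reaction and the rinse before it.

1. I will feed BrdU for 16–18 hours to label one S phase, given a cycle of about 12 hours.
2. I will swell the testes in 0.5% sodium citrate for 5–10 minutes and fix them in the 13% mix for 4–5 minutes.
3. Next I will squash, freeze in liquid nitrogen, lift the coverslip, dehydrate in ethanol and dry.
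4. After rehydrating, I will apply RNase A for 15 minutes at 37°C, postfix in 4% formaldehyde/PBS, dehydrate and dry.
5. The slides get 15 minutes in 0.5 µg/mL Hoechst 33258, then 5,400 J/m² at 365 nm.
6. I will digest with 3 U/µL exonuclease III for 15 minutes at 37°C.
7. A wash follows, then 10 minutes in room-temperature 50% formamide/2× SSC and dehydration in cold ethanol.
8. I will denature only the probes, chill them, and hybridize for 16 hours at 37°C.

Males fed no BrdU must go through everything too, and should be essentially blank. If they light up, I will try less acid while keeping the spreads readable, since 13% comes from practical experience and is not a proven optimum. Once that control is dark and labeled chromosomes without exchange show one color per sister, I can compare ages.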